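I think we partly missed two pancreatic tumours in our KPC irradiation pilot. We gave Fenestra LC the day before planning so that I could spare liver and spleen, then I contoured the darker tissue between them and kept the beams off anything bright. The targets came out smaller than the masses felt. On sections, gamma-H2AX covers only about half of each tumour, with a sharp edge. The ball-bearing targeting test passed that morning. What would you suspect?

I suspect you contoured only part of each tumour and spared the rest as liver or spleen. Although Fenestra LC is a liver agent, it accumulates in KPC tumours overnight, leaving some regions dim and others as bright as liver. A sharp gamma-H2AX boundary suggests a field edge, and the ball-bearing result makes machine misalignment unlikely.

In order of likelihood:

1. The target excluded enhanced tumour. Identify liver and spleen by shape and position, then contour the whole mass, bright and dim parts together. Alternatively, locate it by ultrasound and give about 250 µl of iohexol intraperitoneally instead, 5 to 10 minutes before planning, so the tumour appears dark against bright fluid.
2. The margin was too tight for breathing and penumbra. Add 1 to 2 mm and choose a collimator that covers it, accepting some dose to adjacent spleen and liver.
3. The tumour shifted after planning. Scan and treat under one anaesthetic without moving the mouse, then rescan to check.

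To separate these, compare your saved contours and field sizes with the necropsy dimensions. A contour that is much too small supports the first, especially if the staining boundary matches the planned field edge and the unstained half matches bright tissue you spared. An adequate field in the wrong place suggests movement. Hypoxia or poor fixation would usually give patchy or concentric staining.

Before restarting, test one or two mice, collecting tumours 30 to 60 minutes after irradiation and inking them for orientation. If the borders remain unclear, use ultrasound or MRI to guide contouring.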